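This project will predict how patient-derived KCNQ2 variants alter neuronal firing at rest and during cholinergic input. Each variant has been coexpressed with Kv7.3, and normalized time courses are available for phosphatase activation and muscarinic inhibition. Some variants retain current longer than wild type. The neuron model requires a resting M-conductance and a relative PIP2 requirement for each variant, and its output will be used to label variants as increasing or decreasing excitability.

We will not set PIP2 requirements from decay, because a variant can withstand both depletion treatments yet need more PIP2, potentially reversing the firing prediction. Resting conductance will come from absolute current density at +40 mV. With channel DNA matched, we will calculate the ratio of mean densities with and without the PIP2-producing enzyme PIP5K. Variants with low basal density, normal surface expression, a ratio above wild type and complete rescue will receive a higher requirement. Decay and recovery will constrain kinetics only. Since evidence for this discordance is limited, decisive assignments will be checked by diC8-PIP2 titration.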